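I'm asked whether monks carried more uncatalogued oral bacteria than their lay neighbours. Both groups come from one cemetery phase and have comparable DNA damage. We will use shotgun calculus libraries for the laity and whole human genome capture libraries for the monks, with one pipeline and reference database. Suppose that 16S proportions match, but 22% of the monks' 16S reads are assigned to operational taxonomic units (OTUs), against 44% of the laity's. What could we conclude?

Unequal preservation is the obvious objection, but the shared burial phase and comparable damage give it little support.

What troubles me is that the groups differ in handling as well as in biology, and that the measure is a failure to classify. A reject pile collects everything that fails a test, whatever the reason. If handling can enlarge that pile, its size says little about novelty, even when the totals entering the test agree.

Every monk's library will have been captured, and no lay library will. Any assignment loss from capture would therefore look like unknown monastic bacteria, and we could announce a reservoir of diversity that doesn't exist.

Capture alone can produce a gap this large. It can roughly halve OTU assignment in calculus without reducing the 16S proportion, even when human DNA stays under 1%. The cause is unknown, so I couldn't call the rejected reads either new organisms or artifacts. The result would not establish a biological difference.

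I'll ask for the monks' pre-capture libraries and compare shotgun with shotgun. If capture explains the gap, it should close. I'll also inspect rejected reads for host matches, low complexity and chimeras. Captured data should still give similar phylum proportions at equal assigned depth, but diversity measures need their own paired validation before we pool anything.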